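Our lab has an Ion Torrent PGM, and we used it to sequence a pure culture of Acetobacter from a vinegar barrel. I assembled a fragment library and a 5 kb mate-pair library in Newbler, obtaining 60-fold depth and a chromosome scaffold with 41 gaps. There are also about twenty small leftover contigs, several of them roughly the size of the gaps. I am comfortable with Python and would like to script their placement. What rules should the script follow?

Build the script around local alignment followed by trimming. Whichever instrument supplied the reads, Newbler can collapse the copies of a mobile element into one contig that ends in DNA flanking a single copy. At the other copies, the alignment stops short of that end. Requiring a full suffix-to-prefix match therefore loses real bridges. Simply pasting the contig in retains the foreign tip and duplicates any overlap.

For the search, extract 1,000 bases from each side of a gap and run BLASTN against both strands of every contig. Begin with E below 1e-10 and identity above 95% within the hit. Neither value is optimised, so view some alignments and check how long your overlaps are. Require correct orientation and extension into the gap, but allow an unaligned repeat tip. Report depth divided by 60 as approximate copy number. Since no tip-length cutoff is established, print each tip for review, along with any other flank it matches. Iterate from the new contigs until the sides connect, and never mark a repeat as used up.

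For the merge, work on a fresh copy of the repeat at each gap. If the left flank's end aligns to repeat positions a through b, keep the flank and append the repeat from b + 1. This discards the tip before a and counts the overlap once. Mirror the operation on the right.

For validation, test the insertion first whenever the flanks also join directly, because target-site duplications can mimic an empty site. Compare fills with mate-pair estimates. For a shortfall of one repeat, map pairs to two copies separated by 50 Ns; correct spacing indicates a tandem somewhere. For an excess, look for clipped reads supporting an empty site. Preserve partial-depth alternatives separately. Then remap, flag joins below about fivefold depth, and polish repeat interiors with uniquely anchored pairs. Unsequenced stretches, ribosomal operons and long short-repeat arrays will still need PCR.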